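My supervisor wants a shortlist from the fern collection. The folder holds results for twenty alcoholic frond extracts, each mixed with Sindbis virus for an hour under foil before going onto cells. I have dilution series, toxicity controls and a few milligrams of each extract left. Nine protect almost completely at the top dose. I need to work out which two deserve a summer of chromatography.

Fronds are green, so I should expect pheophorbide A. A trace of that chlorophyll product could produce a whole hit, foil notwithstanding. Its mere presence won't separate my candidates, so I need amounts from HPLC at 650 nm against a standard. I also need the pure compound's curve in our own assay, especially as its effect hasn't held up in every lab. Dose times pigment fraction will locate each extract on that curve. Using non-toxic doses where the prediction leaves headroom, I'll shortlist the two strong protectors furthest above it, provided the gaps exceed the combined uncertainty.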